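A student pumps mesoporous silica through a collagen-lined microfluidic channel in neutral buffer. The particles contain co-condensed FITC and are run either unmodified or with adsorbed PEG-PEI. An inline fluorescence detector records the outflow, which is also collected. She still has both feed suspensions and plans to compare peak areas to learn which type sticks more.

Only one formulation has PEI beside its fluorescein.

**Why does that matter?** Although cationic, the coating can reduce emission to roughly a fifth to a twentieth, which would mimic sticking.

**Can she assume that factor?** No, it is poorly established. She should measure (coated − blank)/(bare − blank) at identical silica concentration and gain.

**How should she quantify the outflow?** She should dissolve outflows, blanks and buffer-matched standards from each feed by rocking overnight in 1 M NaOH. With excitation/emission at 490/520 nm, concentration is (signal − blank)/slope, using the corresponding feed's curve.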